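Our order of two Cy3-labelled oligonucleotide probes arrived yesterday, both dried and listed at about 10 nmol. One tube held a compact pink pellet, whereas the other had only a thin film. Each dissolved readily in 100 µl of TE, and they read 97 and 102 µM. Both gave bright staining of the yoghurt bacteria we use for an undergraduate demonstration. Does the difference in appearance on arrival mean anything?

No, it just reflects how the droplets dried. Ten nanomoles of a typical probe is only about 60 to 80 micrograms, which can settle as a compact pellet or spread into a barely visible film. That amount in 100 µl should give 100 µM, so your readings show that you recovered both in full, and the bright staining confirms that they work.

Use them as planned. Keep the stocks in small aliquots in the dark at −20 °C, and give the class a separate working dilution.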